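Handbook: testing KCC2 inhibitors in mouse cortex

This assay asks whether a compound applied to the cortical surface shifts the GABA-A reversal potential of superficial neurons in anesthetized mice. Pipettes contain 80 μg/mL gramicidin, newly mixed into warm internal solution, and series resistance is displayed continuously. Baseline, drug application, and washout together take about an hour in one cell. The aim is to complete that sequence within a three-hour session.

Under these conditions, viable patches gain access in roughly 10 minutes, while stragglers reportedly never become recordable.

1. Time each attempt from sealing, because the decision depends on elapsed time.
2. Begin baseline when resistance steadies below 100 MΩ, since changing access can mimic a drug effect.
3. Abandon patches above 100 MΩ at 10 minutes. Waiting the customary 30–60 sacrifices 20–50 minutes each time, which can leave no room for washout.
4. Plot your first resistance curves, because this limit is only empirical. If successes barely meet it, follow a few slower patches.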